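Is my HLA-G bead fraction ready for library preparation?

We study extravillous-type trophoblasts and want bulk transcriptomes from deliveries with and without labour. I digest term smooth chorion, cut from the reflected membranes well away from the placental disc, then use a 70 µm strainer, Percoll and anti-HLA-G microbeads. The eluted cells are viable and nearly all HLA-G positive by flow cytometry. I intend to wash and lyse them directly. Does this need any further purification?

Your plan is reasonable as it stands. The situation that calls for extra purification is a digest of first-trimester villi. Those are coated in syncytiotrophoblast, which breaks into large multinucleated fragments with weak HLA-G staining. The fragments can reach the bead eluate and contribute disproportionate amounts of RNA, so they have to be identified under a microscope and separated by size before lysis.

You are starting with smooth chorion taken away from the disc. Its trophoblast layer consists of mononucleated cells, and its regressed villi have lost their syncytial covering. The source of those fragments is therefore missing. Picking cells by hand would delay lysis, and a fine mesh could discard your larger trophoblasts.

Proceed in the usual way:

1. Elute the bound cells in roughly 1 mL of chilled buffer and stand the tube on ice.
2. Do your normal cell count and viability check, and take similar cell numbers from each delivery.
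3. Set aside a small portion to record HLA-G purity, using an antibody that the selection reagent does not block.
4. Pellet the remainder for 5 minutes at 300 × g and 4°C.
5. Resuspend gently in 1 mL of cold PBS and repeat the spin. Adjust the volume if your yield requires it.
6. Remove the supernatant and add lysis buffer immediately. Extract the RNA or store the lysate at −80°C.
7. Check RNA integrity and prepare the libraries, including both labour groups in each batch.

In the sequencing data, confirm strong HLA-G expression and look at VIM, CD68 and HBB for ordinary carryover of stromal cells, macrophages and erythroid cells. The first two deserve attention because decidua adheres to the chorion. Some CSH1 or PSG expression is no cause for alarm, as extravillous trophoblasts can express these themselves. Keep the interval from delivery to lysis similar between groups, and run your comparison.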